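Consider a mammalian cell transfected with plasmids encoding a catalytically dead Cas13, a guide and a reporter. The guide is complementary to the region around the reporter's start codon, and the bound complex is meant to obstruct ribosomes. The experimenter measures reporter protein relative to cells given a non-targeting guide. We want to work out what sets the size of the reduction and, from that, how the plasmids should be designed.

Conventional designs export the protein and transcribe the guide from U6, which leaves most guide in the nucleus. Repression depends on target occupancy, and occupancy requires guide-loaded Cas13 in the cytoplasm. Exporting more empty protein therefore achieves little.

The guide needs its own exit route, which capped U1 transcripts have. So use the human U1 promoter, with adenosine at +1 for efficient, precise initiation. The Sm site would trigger re-import, so replace the whole snRNA body, stem-loop 4 included, with guide. End processing is still required, so retain the native downstream region and 3′ box.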